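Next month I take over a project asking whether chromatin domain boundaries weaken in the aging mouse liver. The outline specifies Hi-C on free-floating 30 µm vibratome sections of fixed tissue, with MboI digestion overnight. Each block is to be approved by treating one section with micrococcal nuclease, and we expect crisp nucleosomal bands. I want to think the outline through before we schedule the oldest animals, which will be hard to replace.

What stands out is that 30 µm sections are being approved with one enzyme and then processed with another. Fixed liver sections digest poorly with MboI once they pass about 10 µm, whereas micrococcal nuclease does well even at 50 µm. Every block could pass our check and still give underdigested Hi-C material. Crisp bands are useful evidence of suitable fixation, but they cannot approve the thickness.

Presumably 30 µm was chosen for ease of handling. Sections of 8–10 µm hold up through the protocol, hot SDS included, so I do not need the extra bulk. To make the liver firm enough, I will give small blocks 4 h in 1% paraformaldehyde at 17°C before the glycine quench. I will also leave the 1.2% SDS step at a full hour at 65°C, because trimming it to spare the sections would cost me digestion.

I am rewriting the outline so that both age groups are cut at 8–10 µm, with digestion assessed on a gel of de-crosslinked, MboI-treated DNA beside a no-enzyme sample.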